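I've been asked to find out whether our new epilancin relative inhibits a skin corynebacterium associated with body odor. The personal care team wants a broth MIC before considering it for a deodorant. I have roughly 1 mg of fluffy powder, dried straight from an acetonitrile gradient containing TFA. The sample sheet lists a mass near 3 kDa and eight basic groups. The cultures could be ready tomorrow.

Tomorrow is too soon. Those basic groups will have carried trifluoroacetate through the dryer. I'm tempted to dismiss it, since micromolar amounts shouldn't trouble the cells, but that ignores what it does to the peptide's performance. Epilancin 15X looks markedly weaker in that form, and subtracting counterion weight is no cure. Nor will drying again from water dislodge it.

I'll book the lyophilizer for the week and save a pinch of the original powder. The rest goes into 3 mL of 2 mM HCl, about two equivalents, then into liquid nitrogen, then under vacuum overnight until dry. I need at least three such cycles to drive off TFA and leave the chloride. Much stronger acid would put the dehydro residues at risk.

After that I can add sterile water, measure what I've recovered, recheck the mass and make my doubling dilutions. Fluorine NMR will tell me whether the trifluoroacetate has gone.

I'm extrapolating from sparse evidence on a relative, so I'll run replicates of the saved powder at the same molar concentrations. A one-well shift won't count.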